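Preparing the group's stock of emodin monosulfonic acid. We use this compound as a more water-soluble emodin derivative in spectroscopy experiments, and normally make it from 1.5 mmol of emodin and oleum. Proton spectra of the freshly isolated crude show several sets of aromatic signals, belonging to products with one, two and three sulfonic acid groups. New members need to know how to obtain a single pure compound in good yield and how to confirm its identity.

The selectivity comes after the reaction, in step 3. Do not weaken the reagent or separate the fresh mixture.

1. Stir the emodin in 12 mL of oleum (8 mL per mmol) for 24 hours at room temperature in a fume hood. Pour cautiously onto ice, extract with ethyl acetate, dry and evaporate. The quench destroys excess sulfur trioxide, allowing sulfonation to reverse.

2. Record a proton spectrum at once and write down the time since quenching. This ratio is only a starting point.

3. Stir all of the crude in acetonitrile/hexane at room temperature for about three hours. Both di- and trisulfonated emodin lose every extra group and converge on one stable monosulfonic acid. No disulfonated isomer survives, even though arguments from crowding and activation might suggest one should. Avoid prior neutralization or rigorous drying, because the process is presumably hydrolysis driven by residual acid and water.

4. Take spectra at one and three hours, sampling both layers and any solid. Otherwise, material that has merely changed phase can appear to have reacted.

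5. Calculate mole fractions as xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), where I is a resolved integral and n is its proton count. Use an internal standard too, since a fraction can rise just because other material is lost. Returning emodin signals mean excessive desulfonation.

6. Once the polysulfonated signals have gone, purify on silica with 10:1 ethyl acetate/ethanol. Plan on roughly three quarters of the theoretical yield.

7. Check for three aromatic protons and [M−H]⁻ at m/z 349.00. Assign the position by two-dimensional NMR, because directing effects do not prove it.

The evidence is limited to emodin, and the contributions of solvent, acid and water have not been separated. For any other hydroxyl-rich arene, find the endpoint with a time course. Unactivated arenesulfonic acids generally need hot aqueous acid to react this way. If you ever want the polysulfonated products, do not let the acidic crude stand.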